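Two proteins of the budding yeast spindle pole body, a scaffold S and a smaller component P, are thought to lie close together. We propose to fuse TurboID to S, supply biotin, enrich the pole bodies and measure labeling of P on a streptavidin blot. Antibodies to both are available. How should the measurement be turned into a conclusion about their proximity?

If P comes out faint, put the ligase on P and look for label on S before rejecting the pair. The reason follows from what a band contains.

Let N be the number of molecules of a protein passing through the structure during labeling, a their readiness to accept biotin, and r the fraction of labeled molecules retained in the preparation. Let E describe their exposure to the bait's ligase. In a simple model, after background subtraction:

Signal on P with S as bait ≈ E(S to P) × N(P) × a(P) × r(P).

Reading the band as distance assumes that the last three factors are alike for all proteins. Yet any of them could make a close neighbor faint. Reversing the experiment gives:

Signal on S with P as bait ≈ E(P to S) × N(S) × a(S) × r(S).

P must still bring active enzyme to the site, but it no longer has to collect and retain the label. Its own band still depends on its own factors, so a useful fusion can look weak.

This asymmetry is established for BirA* in isolated Dictyostelium centrosomes, where γ-tubulin is faint in both arrangements but labels CDK5RAP2 strongly. Which factor is responsible remains unknown, and reversal does not identify it. For TurboID in yeast, test the pair as follows.

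1. Check that the S fusion localizes correctly. If it labels P clearly above a ligase-only control, accept proximity and stop.
2. Otherwise, build the P fusion with TurboID and verify its localization.
3. Blot both strains beside the control, detecting biotin with streptavidin and locating S and P with antibodies.
4. If nothing exceeds background, check expression, enzyme activity and biotin supply.
5. If only other proteins are labeled, leave the pair unresolved and change methods.
6. If S is labeled above background in a band distinct from the P fusion, accept proximity and keep the strain, whatever the strength of its own band.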